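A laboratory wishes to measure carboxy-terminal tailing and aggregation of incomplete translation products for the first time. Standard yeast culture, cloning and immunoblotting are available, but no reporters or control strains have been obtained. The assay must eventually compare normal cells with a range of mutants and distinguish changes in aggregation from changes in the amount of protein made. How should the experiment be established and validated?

Start with an ordinary GFP stalling reporter in ltn1Δ yeast, where tailed chains escape degradation and aggregate. Build a low-copy, N-terminally tagged GFP followed by twelve arginine codons including CGA, plus a no-stall version.

- Compare wild type, ltn1Δ and ltn1Δ rqc2Δ in log phase. Tailing gives a smear just above the arrested band, which should collapse without Rqc2 and return with wild-type RQC2 but not tailing-defective D98A.
- Measure aggregation by filtering lysate in 2% SDS through 0.2 µm cellulose acetate and immunodetecting. Clear lysates gently, since hard spins remove aggregates.
- Normalise to total reporter, using dilution series and three independent transformants. Check synthesis separately with the no-stall construct.

Expect little signal in wild type, and test each mutant with and without LTN1. For aggregates with Ltn1 intact, use a lysine-free HA-tagged Protein A ZZ domain stalled by a hammerhead ribozyme, first checking that its stop-codon control accumulates like the lysine-containing version. Lysine-free GFP gets tailed but accumulates poorly and under-reports aggregation.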